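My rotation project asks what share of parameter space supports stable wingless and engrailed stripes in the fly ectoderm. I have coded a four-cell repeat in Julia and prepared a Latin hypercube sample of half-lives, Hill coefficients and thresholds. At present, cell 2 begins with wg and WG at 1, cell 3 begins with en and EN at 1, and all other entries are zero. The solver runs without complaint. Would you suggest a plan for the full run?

Give cells 1, 2 and 4 their resting levels of ci, CI, CN, ptc and PTC, recalculated for each row of your sample. To get them, pass those five rate equations to a root finder for one isolated cell with no EN or HH. Repeat from different guesses to see whether the root is unique. Avoid taking the end of a long simulation, because the subnetwork may cycle. Keep all five at zero in cell 3, where EN represses ci, and leave your stripe seeds and hh as they are.

The reason is that real ectoderm makes ci and ptc before en comes on. Your present vector withholds CN, so WG from cell 2 can switch on en in cell 1 before repression arrives. The solver then converges smoothly to the wrong pattern, and you discard parameters that could have maintained the right one. Jittering the zeros leaves that problem in place.

Allow for something like a sixfold difference, though your equations may behave differently. Run the whole sample with each starting vector and present both shares, since the revised one also begins closer to the goal.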